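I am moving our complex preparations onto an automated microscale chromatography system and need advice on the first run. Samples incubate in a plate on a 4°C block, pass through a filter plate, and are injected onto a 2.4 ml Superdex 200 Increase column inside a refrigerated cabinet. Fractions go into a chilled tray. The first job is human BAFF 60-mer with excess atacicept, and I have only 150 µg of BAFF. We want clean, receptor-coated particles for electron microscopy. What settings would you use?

Most people would run the default cold program and inject the filtrate. With these proteins, that could leave essentially all the complex on the filter and send only free atacicept to the column. The complex precipitates in the cold and looks hopelessly crosslinked, but at room temperature it redissolves into intact, coated particles. Temperature is therefore your most important setting.

1. Put both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl.
2. Use about 2.5 atacicept dimers per BAFF subunit. For 150 µg of BAFF, that is 1.5–1.65 mg of atacicept, in a final volume of about 50 µl.
3. Chill a few microlitres and then warm them on the bench. Continue if they cloud and clear.
4. Hold the mixture on ice for an hour in a tube, bypass the filter plate, and spin briefly at 4°C.
5. **Keep the pellet, because it contains your complex.** Much of the surplus receptor comes off with the supernatant. Check that liquid for BAFF before discarding it, especially if your mixture was more dilute.
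6. Dissolve the pellet in the same buffer at room temperature, in a volume suited to your loop. Do any clarifying spin at room temperature.
7. Let the sample block, column, buffer and fraction tray all reach room temperature before injecting. Use the small column's recommended flow rate and collect the early peak.
8. Leave the fractions unchilled, confirm both proteins by SDS-PAGE, dilute to about 20 µg/ml and stain with 2% uranyl formate.
9. Compare with BAFF alone, since aggregates also elute early. Expect diameters near 220 Å bare and 340 Å coated.

For full automation, you could stay at room temperature throughout, although more free receptor will reach the column. Experience with this purification is limited and its yield is unknown, so save a gel sample at each stage. Try dilution, more receptor or a monovalent binder only if warming does not clear the aliquot.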